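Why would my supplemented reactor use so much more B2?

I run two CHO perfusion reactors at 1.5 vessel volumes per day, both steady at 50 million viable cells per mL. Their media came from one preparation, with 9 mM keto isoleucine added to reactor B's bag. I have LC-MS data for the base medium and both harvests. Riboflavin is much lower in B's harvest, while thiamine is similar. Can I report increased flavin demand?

The usual calculation subtracts each harvest from the base medium, but that assumes the additive left everything else intact. Keto isoleucine near your dose may remove over half the riboflavin while the medium is still in the bag. Thiamine stays essentially level despite forming adducts, so its agreement proves little.

Measure riboflavin in each feed with a labeled internal standard, which accounts for ion suppression. Use those values in q = D × (Cin − Cout)/Xv, with your perfusion rate as D, viable density as Xv, and each reactor's own inlet and outlet concentrations. Subtract chemical loss in the vessel, estimated from cell-free medium held under reactor conditions. Also follow the bags over their working life.

To see the stakes, suppose you assumed an inlet of 2.0 µM when it was really 0.8, with 0.5 leaving. You would report five times the true uptake.

The evidence for this loss is limited and semi-quantitative, so let your assay decide. If B's feed is low, top it up, verify it, and see whether any difference in demand remains.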